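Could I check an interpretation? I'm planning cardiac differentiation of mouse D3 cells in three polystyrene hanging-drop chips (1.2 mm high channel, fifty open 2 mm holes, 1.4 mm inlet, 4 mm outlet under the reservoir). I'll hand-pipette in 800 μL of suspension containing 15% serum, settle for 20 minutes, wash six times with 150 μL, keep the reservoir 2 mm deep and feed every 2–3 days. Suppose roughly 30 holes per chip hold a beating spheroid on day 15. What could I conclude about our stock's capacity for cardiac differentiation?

Visible beating requires excitable cells with an organised contractile apparatus. Drop wobble could imitate it, but moves the whole spheroid without deforming it. Smooth or skeletal muscle can also contract, but usually slowly or irregularly. Without cardiomyocytes, the expected result is still spheroids with perhaps occasional twitches, so sustained rhythmic contraction in about 90 holes is convincing. Cooling or buried foci would hide beating and lower the count.

Drops lost during pipetting could also lower it. Taking surface tension as roughly 50 mN/m, a hole of 1 mm radius supports up to about 100 Pa, or 10 mm of water. The reservoir, channel and drop impose roughly half that. Ordinary pipetting through such a tall channel, relieved by a 4 mm outlet, should add only around 10 Pa or less, so widespread bursting is unlikely and would be obvious.

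The result would show that the stock can form functional, spontaneously contracting cardiomyocytes, with beating spheroids in about 60% of holes under these conditions. If some holes are empty, the proportion of spheroids beating is higher. That figure does not measure the fraction of cells becoming cardiac or their maturity, since a small focus can move a whole spheroid.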